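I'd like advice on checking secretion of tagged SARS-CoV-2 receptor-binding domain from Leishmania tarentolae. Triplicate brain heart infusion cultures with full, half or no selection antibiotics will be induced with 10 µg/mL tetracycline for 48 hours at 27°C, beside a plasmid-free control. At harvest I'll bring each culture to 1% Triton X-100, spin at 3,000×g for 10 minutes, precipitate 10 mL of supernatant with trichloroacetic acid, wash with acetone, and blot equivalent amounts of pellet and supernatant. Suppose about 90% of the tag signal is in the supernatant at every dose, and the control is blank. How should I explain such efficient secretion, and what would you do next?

This result would not show secretion, because the Triton lyses the cells before you separate them from the medium. I would repeat the harvest without detergent.

At 1%, Triton X-100 dissolves the plasma membrane and the membranes of the secretory pathway within minutes. Protein in the cytosol, endoplasmic reticulum and Golgi then joins anything already secreted, while a 3,000×g spin pellets mainly nuclei, cytoskeletons and insoluble material. You could get 90% in the supernatant with no secretion at all, and at every antibiotic dose. The figure tells you only that most of the protein is soluble after detergent treatment. The blank control confirms that the signal depends on your construct, but cannot say where the protein was.

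Some cells might also leak during the 48-hour induction, but in healthy cultures that would be minor beside lysing essentially all of them at harvest.

Next time, check motility and pellet the intact cells gently, at roughly 1,000–2,000×g for 10 minutes. Remove the medium, clarify it with a second spin, and then precipitate it. Wash and lyse the cell pellet separately, and load equal culture equivalents. Probe both fractions for the tag and for a soluble, non-secreted protein, using a Triton-treated aliquot as a positive control for lysis. If the share of receptor-binding domain in the medium clearly exceeds that of the marker, you have evidence of secretion and can compare the antibiotic doses.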